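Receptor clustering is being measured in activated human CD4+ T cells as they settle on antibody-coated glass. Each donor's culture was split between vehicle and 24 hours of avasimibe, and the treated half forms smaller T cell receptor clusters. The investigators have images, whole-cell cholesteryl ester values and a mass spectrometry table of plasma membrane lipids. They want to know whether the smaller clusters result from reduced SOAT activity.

Begin with what generates the difference. Avasimibe lowers SOAT activity, but in these cells it also suppresses glucosylceramide synthase (GCS), with lipid changes comparable to those from D-PDMP. Schematically, clustering change = S + G, where S and G are the two enzymes' contributions. Falling esters are compatible with S = 0, so we need further observations.

GCS consumes ceramide, C, and supplies most T cell hexosylceramide, H. Blocking it lowers H and may raise C. A membrane preparation with recovery r yields rH and rC, so their quotient eliminates r. Dividing by the same donor's control removes the baseline:

R = (H/C)drug ÷ (H/C)vehicle.

R consistently below one suggests reduced GCS activity. Check this locally, since the published evidence is slim.

R cannot show what changed the clusters, so isolate each term experimentally. Pactimibe probes S, provided it is non-toxic, depletes esters equally and leaves sphingolipids unchanged. Eliglustat or GCS knockout probes G. D-PDMP would introduce a third unknown through its own off-target actions.

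Image these arms alongside vehicle and avasimibe. Favour whichever pathway reproduces the smaller clusters, allowing that both might.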